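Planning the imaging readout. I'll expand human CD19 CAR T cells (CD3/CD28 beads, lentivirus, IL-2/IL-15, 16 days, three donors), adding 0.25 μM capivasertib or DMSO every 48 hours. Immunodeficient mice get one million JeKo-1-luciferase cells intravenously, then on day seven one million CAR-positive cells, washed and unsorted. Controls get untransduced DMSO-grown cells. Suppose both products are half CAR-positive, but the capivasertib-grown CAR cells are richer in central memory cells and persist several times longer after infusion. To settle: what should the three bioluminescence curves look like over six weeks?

The light comes from living, luciferase-expressing JeKo-1 cells, so it reports tumour burden and reflects T cell persistence only through continued killing. Anything else that kills tumour could give the same signal.

One possibility is that capivasertib makes the cells more aggressive independently of the CAR. Each CAR dose includes about a million CAR-negative cells, and your DMSO-grown controls don't test their drug-grown counterparts. However, those cells would have to restrain an established, fast-growing lymphoma on a scale comparable to CAR killing. AKT inhibition tends to limit effector differentiation, and it gives no obvious new means of recognising tumour. Alloreactivity could contribute late, but usually controls tumour far less effectively, and equal CAR fractions mean equal bystander doses. Drug-grown untransduced cells would test this formally, though I would expect them to track your controls. Direct drug carryover is negligible after washing and dilution in the mouse.

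The benefit could also be hidden if both products cleared the tumour to imaging background. That is possible with a particularly potent donor, but a million CAR cells against week-old disease should usually leave room for regrowth. If persistence gave no benefit, the two CAR curves would stay together, including during relapse.

I would expect all three curves to rise together until day seven. With two million untransduced cells to match the total dose, controls should keep climbing by orders of magnitude, probably reaching humane endpoints at roughly three to five weeks. DMSO-grown CAR cells should produce a plateau or fall over the next week or two, followed by regrowth as their numbers wane. Capivasertib-grown cells should give similar early control, perhaps slightly slower, then hold the signal lower for longer, with delayed or absent rebound. The clearest separation should come at around weeks four to six, although the fold difference in light need not match that in persistence.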